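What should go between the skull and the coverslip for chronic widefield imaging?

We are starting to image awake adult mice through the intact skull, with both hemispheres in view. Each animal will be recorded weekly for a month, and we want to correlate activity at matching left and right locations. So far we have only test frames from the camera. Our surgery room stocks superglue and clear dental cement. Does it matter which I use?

Every left-right correlation needs two readable pixels, so a blind patch also costs you its mirror image. Both of your products harden on their own and tend to lock in bubbles and drying marks. Use Norland Optical Adhesive 61 (NOA61), which stays liquid and correctable until you apply ultraviolet light.

Glue the head plate to clean, dry bone, keeping the field free of glue, and wait ten minutes. Put a little NOA61 in the center, remove bubbles, lower a 10 mm coverslip, and fill from the edges. **Inspect under magnification and remove every bubble before curing.** Shield the eyes and cure until solid, about two to five minutes at 310–330 nm, having tested your lamp on a spare drop. Cap the window before cementing around the plate.

Skip chemical pretreatment. EDTA offers no measurable gain in vessel visibility, and urea/detergent clearing usually deteriorates within weeks.

Results differ between labs, and some get months from cement, so check your windows for obscured area and visible vessels on surgery day and weekly.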